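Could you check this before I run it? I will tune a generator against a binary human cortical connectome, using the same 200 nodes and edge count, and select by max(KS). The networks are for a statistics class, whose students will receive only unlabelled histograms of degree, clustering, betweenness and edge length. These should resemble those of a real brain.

Unequal density would distort all this, but you have matched the edge count. What gives me brief pause is that a summary of distributions will stand in for a whole network, since parts can be misplaced while the summary hardly moves. In human connectomes, max(KS) reacts more to length-matched rewiring of short edges than of long ones, probably because short edges close many triangles, although long edges matter more for which nodes become hubs.

That misleads when someone takes a good score as evidence of correct tracts or hub locations, which need their own measurements. Your students will never see a location. They get four distributions, and those are exactly what max(KS) compares. A histogram is equally useful whichever region supplied its largest value. Run the plan as written, and keep the networks with the lowest scores.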